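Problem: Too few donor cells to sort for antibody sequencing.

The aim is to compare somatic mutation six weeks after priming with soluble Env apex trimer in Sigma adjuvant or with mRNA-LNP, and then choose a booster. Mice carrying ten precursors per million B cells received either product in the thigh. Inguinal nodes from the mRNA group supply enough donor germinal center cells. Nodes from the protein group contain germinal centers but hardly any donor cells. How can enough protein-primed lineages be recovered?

The usual first remedy is to pool more nodes from more mice. This is unlikely to help if the precursors were barely primed. Apex trimer in Sigma adjuvant can fail in muscle at a dose that works in the peritoneal cavity. The host germinal centers are no reassurance, since they can form without an intact apex. Repeat the protein prime intraperitoneally and sort from the spleen.

1. Test stored serum for epitope-specific IgG. Its absence points toward failed priming rather than collection of the wrong nodes.
2. Transfer cells into new recipients, verify the splenic precursor frequency in spare animals, and immunize 24 hours after transfer.
3. Bring 10 μg of trimer to 100 μL in PBS, add 100 μL of Sigma adjuvant, and mix for at least 25 minutes.
4. Deliver all 200 μL intraperitoneally, with a 26–27G needle entering the lower right abdomen at about 30°.
5. Keep the mRNA-LNP at 10 μg in 100 μL total in the thighs, within approved volumes. Retain a small intramuscular protein group to control for route.
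6. Check some animals on day 13, using spleen after intraperitoneal dosing and inguinal nodes after thigh dosing. Record the donor percentage of germinal center B cells, and establish specificity with antigen and epitope-knockout probes.
7. If recruitment is confirmed, sort the remaining animals on day 42. If it is not, examine serum IgG and an intraperitoneal positive control with about 100 precursors per million before abandoning the protein.

Yields may remain poor with low-affinity precursors or frequencies near one per million. Attribute any difference in mutation to the regimens as a whole, because tissue, route, effective dose and membrane anchoring all vary. The route effect has an unconfirmed mechanism and is documented for only one trimer and adjuvant, so use the control group to verify it in your system.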